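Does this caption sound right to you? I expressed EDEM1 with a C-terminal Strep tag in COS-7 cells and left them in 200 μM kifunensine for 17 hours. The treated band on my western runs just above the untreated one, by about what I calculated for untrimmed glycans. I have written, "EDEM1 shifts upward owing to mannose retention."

For now, write only that it migrated more slowly, through either glycan or polypeptide processing. Matching your calculation settles nothing, because EDEM1's slowly cleaved signal sequence would add a similar mass, about 2–4 kDa. Under conditions like yours, the shift can outlast glycan removal.

Run both denatured lysates with and without PNGase F on one gel, keeping the digests adjacent and making sure digestion is complete. If the gap vanishes, keep your caption. If it survives, say that mannose alone cannot explain it, and suggest delayed signal cleavage only as a possibility.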